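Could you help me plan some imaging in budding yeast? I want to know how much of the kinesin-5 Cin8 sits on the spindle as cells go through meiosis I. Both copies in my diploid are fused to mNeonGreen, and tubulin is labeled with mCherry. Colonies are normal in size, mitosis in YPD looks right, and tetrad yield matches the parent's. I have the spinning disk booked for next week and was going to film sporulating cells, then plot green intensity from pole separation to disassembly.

None of your checks looks at a meiosis I spindle, which is the structure you want to measure. Tetrads show that division finished, and faulty spindles can finish too. In fission yeast, motor fusions that support normal growth and sporulation can behave as partial mutants in meiosis I, sometimes in virtually every cell. That evidence covers few constructs and does not establish the same sensitivity in budding yeast, so test yours as follows.

First, write down what reduced Cin8 activity should look like, including delayed pole separation and short or collapsing spindles. Score those events directly from the images.

Second, prepare a matched diploid with the same tubulin label and untagged Cin8. This is your most valuable addition. Film both strains in YPD mitosis, in meiosis I, and in mitosis under conditions as close to sporulation as possible. Sporulation medium does not sustain budding, so acetate presporulation medium is a reasonable, though imperfect, control for nutrition.

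Third, acquire stacks at one-minute intervals for three to four hours, timed to cover division. Keep going until the spindles disassemble, or you may miss late defects.

Fourth, cut each length trace into assembly, metaphase plateau and anaphase elongation. Compare the strains for duration, length, velocity and defect frequency in each segment, blaming the tag only for departures from the matched control. Start with about 20 cells per group. Seeing no failures among them still allows a rate near 3/20, or 15%.

Fifth, quantify Cin8 only in segments that match. Make sum projections, integrate a background-subtracted line scan along the spindle in each channel, and divide green by red to allow for differences in tubulin content.

Finally, check any conclusion about an altered segment with untagged Cin8 or a different fusion. When you publish, explain that a partly active fusion may accumulate differently from the native motor.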